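A full-length protein can be missing the very phosphate it was made to carry. I've been reading about bacteria engineered to insert phosphoserine at a stop codon. Without their termination factor, they fill failed insertions with ordinary amino acids, so yield stays high. Output says little about one process when another can finish its work.

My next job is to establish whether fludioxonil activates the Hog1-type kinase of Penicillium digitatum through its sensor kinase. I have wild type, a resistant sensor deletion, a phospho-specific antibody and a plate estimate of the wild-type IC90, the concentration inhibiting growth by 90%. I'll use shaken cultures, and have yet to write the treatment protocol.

My blot also reports an outcome that two processes might deliver. Like the ordinary amino acid, a second drug input could fill the gap, and I'd undervalue the sensor. The bacterial impostor can be identified by mass, but my kinase would look the same either way, so I must separate the routes by treatment.

In Aspergillus fumigatus, a resistant sensor mutant is unresponsive at 1 and 10 times the IC90, yet partly responds at 100 times, for unknown reasons. That's only grounds for suspicion in Penicillium. I'll give both strains vehicle and those three multiples, holding culture age, medium and exposure constant. I'll judge dependence at the lowest doses that clearly activate wild type, and report the range where it holds.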